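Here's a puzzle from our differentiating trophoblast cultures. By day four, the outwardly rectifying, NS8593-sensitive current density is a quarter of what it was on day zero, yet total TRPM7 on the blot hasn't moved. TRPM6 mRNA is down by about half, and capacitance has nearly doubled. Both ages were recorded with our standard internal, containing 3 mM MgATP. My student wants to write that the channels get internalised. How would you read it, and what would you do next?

My best bet is cell growth combined with loss of TRPM6, neither of which needs channels to move. A quarter of the density at twice the capacitance means current per cell has only halved. Losing TRPM6 can both reduce the current and make it easier for MgATP to inhibit. However, native TRPM6 gives only partial protection, so your 3 mM probably already suppresses about half the current on day zero. Even losing all that protection would only roughly halve it again, and halving the mRNA should do less.

I would work through it in this order:

1. Record both ages with 0 and 3 mM MgATP at matched free magnesium, which inhibits separately. If the gap narrows without MgATP, altered inhibition contributes. Then measure maximal current with a magnesium-free, ATP-free internal containing 10 mM EDTA. Wait for a true plateau, because larger cells dialyse slowly.
2. Plot both pA and pA/pF against capacitance, noting nuclei per cell, since growth, microvilli and fusion all affect the normalisation.
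3. Check TRPM6 protein if you have a validated antibody, then see whether knockdown at day zero reproduces the amplitude and MgATP sensitivity of day four.
4. If maximal current stays low, do surface biotinylation with a cytosolic protein as a negative control. Less surface TRPM7 would support redistribution, although showing internalisation takes a pulse-chase.

For now, your student can write that "NS8593-sensitive current density fell by about 75% during differentiation, accompanied by increased capacitance and reduced TRPM6 mRNA, with no detectable change in total TRPM7."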